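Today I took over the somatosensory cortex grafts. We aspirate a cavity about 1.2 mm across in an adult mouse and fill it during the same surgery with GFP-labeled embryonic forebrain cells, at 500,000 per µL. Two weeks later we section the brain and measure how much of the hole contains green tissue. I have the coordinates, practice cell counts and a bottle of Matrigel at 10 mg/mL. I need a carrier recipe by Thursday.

My instinct is half Matrigel, to be safe, but extra matrix buys no safety here. Even 1:2 or 1:3 can leave erratically sized grafts with gaps against the host. I'll suspend the cells in a cold mix of 1 part Matrigel to 4 parts medium. That is 2 mg/mL, below the usual 3-4 for firm gels, yet it should set in this cavity within 10-30 minutes. Going to 1:5 may trade size for better vascularization. Labs report mixed results, so I'll pilot 1:3, 1:4 and 1:5, comparing area, borders and vessels.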